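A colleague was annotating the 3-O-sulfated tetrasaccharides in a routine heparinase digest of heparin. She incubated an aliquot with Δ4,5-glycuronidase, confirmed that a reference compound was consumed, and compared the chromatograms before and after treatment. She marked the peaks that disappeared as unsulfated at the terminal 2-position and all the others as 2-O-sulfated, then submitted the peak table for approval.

Test the remaining peaks with Δ4,5 2-O-sulfatase alone before approving this table. A terminal 2-O-sulfate is indicated when a peak declines and a species 79.96 Da lighter accumulates elsewhere in the chromatogram. Her cleavage results are useful, but survival proves nothing here, because many such tetrasaccharides resist glycuronidase without that sulfate, however well the reference digests. She should also check untagged material against both types of standard, expecting the sulfate to shorten the absorbance maximum near 232 nm by roughly 2 nm. Entries stay tentative unless the two checks agree.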